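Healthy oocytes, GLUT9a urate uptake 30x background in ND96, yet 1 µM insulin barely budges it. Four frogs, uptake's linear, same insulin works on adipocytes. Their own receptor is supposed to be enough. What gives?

I suspect the ND96. Even its 2 mM K⁺ can hide GLUT9a's response, probably by damping endogenous receptor signaling. Your adipocytes only validate the insulin.

Express in ND96, then replace its KCl with NaCl for a 30 to 60 minute insulin preincubation and the uptake, keeping insulin present. Run ND96 alongside, giving each buffer untreated oocytes and water controls with and without insulin. Recheck linearity, and report absolute increments alongside fold changes, since basal uptake can shift. K⁺-free medium is unphysiological and GLUT9 is voltage sensitive, so don't extrapolate the effect size to tissue.

Should uptake stay flat, blot for phospho-Akt after 30 minutes with vehicle, 1 µM insulin or 50 nM IGF-1, since the endogenous receptor behaves more like an IGF-1 receptor. If only IGF-1 works, use that or coexpress human insulin receptor. If neither does, shorten the collagenase treatment or defolliculate manually, and allow two days' recovery. If insulin signals well, excess GLUT9a may be swamping its regulation, so cut the cRNA three- and tenfold, aiming for five to ten times background.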